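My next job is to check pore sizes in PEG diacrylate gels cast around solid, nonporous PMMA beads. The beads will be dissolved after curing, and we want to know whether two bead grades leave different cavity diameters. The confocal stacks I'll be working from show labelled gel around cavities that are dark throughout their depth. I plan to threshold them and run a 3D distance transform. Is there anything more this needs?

The first thing anyone would reach for is twice the peak distance in each cavity, so let me think about whether that holds here. It fails when bits of matrix sit inside a pore, as can happen when a demixing blend traps droplets during coarsening. The transform then measures to the droplet, and a small central one cuts the apparent diameter to about half.

These cavities have a different origin. The beads are solid and nonporous, so precursor cannot get inside them and cure there. More directly, the stacks show cavities that are empty from top to bottom. The only boundaries available to the transform are the cavity walls, which are exactly what I want to measure to.

That leaves nothing to fill and no reason to replace the automated values with hand measurements. I'll set the voxel dimensions, segment both sets of gels in the same way, and double each cavity's maximum distance. Then I'll compare the two bead grades using those diameters as they are.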